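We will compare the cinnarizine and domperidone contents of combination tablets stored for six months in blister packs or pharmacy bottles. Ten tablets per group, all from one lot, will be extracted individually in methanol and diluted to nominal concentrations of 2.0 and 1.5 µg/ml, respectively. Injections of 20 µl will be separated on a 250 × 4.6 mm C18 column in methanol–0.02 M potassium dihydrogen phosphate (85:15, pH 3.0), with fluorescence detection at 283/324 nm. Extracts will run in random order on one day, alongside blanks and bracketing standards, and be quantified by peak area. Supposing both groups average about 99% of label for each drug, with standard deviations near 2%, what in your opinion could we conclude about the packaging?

You could conclude that blisters and bottles preserved both drugs about equally well over six months under these storage conditions, with contents essentially at label.

With ten tablets per group and standard deviations near 2%, the 95% confidence interval for the difference is roughly ±2 percentage points, so a packaging advantage of several points is unlikely. Using one lot, random run order and bracketing standards protects against batch differences and instrument drift. The lack of a time-zero assay prevents an exact statement of how much was lost, but both groups started from the same lot, so the comparison holds. For retaining drug content over this period, either package is adequate.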